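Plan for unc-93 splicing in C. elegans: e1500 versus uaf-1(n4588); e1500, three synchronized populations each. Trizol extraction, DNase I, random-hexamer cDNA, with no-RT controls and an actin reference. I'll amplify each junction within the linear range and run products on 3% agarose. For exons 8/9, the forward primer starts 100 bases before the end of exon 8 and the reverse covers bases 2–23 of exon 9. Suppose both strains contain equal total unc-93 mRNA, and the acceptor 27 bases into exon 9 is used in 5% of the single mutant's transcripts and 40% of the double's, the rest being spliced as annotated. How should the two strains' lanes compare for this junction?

The comparison depends on which spliced forms retain both primer sites. In the annotated transcript, the product contains the last 100 bases of exon 8 and the first 23 of exon 9, giving 123 bp. Splicing to the acceptor 27 bases into exon 9 removes the start of that exon, including all of bases 2–23. The alternative transcript is still reverse-transcribed and still binds the forward primer, but it has no site for the reverse primer and cannot amplify exponentially. This loss is complete, so it affects the whole of the splicing change under study.

The assay therefore counts only annotated transcripts, which make up 95% of the total in the single mutant and 60% in the double. With equal total mRNA and amplification in the linear range, the ratio of band intensities is 60/95, or about 0.63. Actin normalization and the no-RT controls would not expose the cause, and the fainter band could easily be read as lower unc-93 expression with unchanged splicing.

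Preferential decay of the alternative form is a much smaller concern. Removing 27 bases preserves the reading frame, and the stated proportions already describe the RNA present at extraction.

Both lanes should show a single 123 bp band, with the double mutant at about 63% of the single mutant's intensity after normalization to actin. Neither will show a shorter band from the alternative acceptor. To see the splicing shift, the reverse primer should be moved wholly downstream of that acceptor. For example, a primer covering bases 59–80 of exon 9 would give products of 180 and 153 bp, which separate on 3% agarose. The shorter product should then account for about 5% of molecules in e1500 and 40% in the double mutant, and sequencing it would confirm the junction.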